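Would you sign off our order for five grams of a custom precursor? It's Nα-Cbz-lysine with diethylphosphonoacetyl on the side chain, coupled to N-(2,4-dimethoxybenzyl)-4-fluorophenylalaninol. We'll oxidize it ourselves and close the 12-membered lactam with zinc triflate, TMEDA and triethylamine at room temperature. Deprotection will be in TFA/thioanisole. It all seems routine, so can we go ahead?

The familiar fear with an α-amido aldehyde is epimerization by strong base, and your mild zinc and amine conditions are already the sensible answer to that. The detail I'd question is the siting of a bulky helper group immediately alongside one of the two ends to be joined.

Ring closure requires both that the ends find each other and that there is space for a bond to form. A group added to improve the first can spoil the second, leaving you worse off than with no helper at all.

As ordered, your dimethoxybenzyl (Dmb) will be on the amide flanking the aldehyde. In the unfluorinated analogue, this prevents cyclization, probably because the phosphonate can't get at the carbonyl. The evidence is narrow, but I see no reason for a distant fluorine to rescue it. You could pay for five grams of pure material that won't close.

Change the order to specify Dmb on the lysine ε-nitrogen and an NH at the central amide. The supplier should first reductively aminate Nα-Cbz-lysine with 1.3 equivalents of 2,4-dimethoxybenzaldehyde, using NaBH₃CN and acetic acid in methanol at 40 °C overnight. They should then acylate with 2 equivalents of diethylphosphonoacetyl imidazolide and couple unalkylated 4-fluorophenylalaninol with PyAOP and DIPEA. Precursors of that kind generally close in about 80–90% yield, so keep your conditions, feeding in the aldehyde over two hours to reach 5 mM.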